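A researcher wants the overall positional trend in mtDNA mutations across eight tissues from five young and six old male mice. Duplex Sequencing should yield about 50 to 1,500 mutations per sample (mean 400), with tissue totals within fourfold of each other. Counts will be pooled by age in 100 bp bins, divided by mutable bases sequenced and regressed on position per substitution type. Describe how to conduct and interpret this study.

The pooled analysis is suitable, and its slopes can be read as the overall positional trend for each substitution type in each age group.

To carry it out, call mutations supported by both strands, filter nuclear pseudogene reads, and exclude inherited or highly clonal variants. Count each variant once per sample so that expansion of one mutation does not mimic repeated events. Within each age group, sum the mutations in each 100 bp bin and divide by the summed mutable bases sequenced. Treat the control region separately, and fit the major and minor arcs individually, since a gradient tied to replication can reset at an origin. Obtain confidence intervals by resampling whole mice, because tissues from one animal are related, and adjust for testing multiple substitution types.

The thirtyfold range in counts per sample might suggest that one source could dominate the pool, but the totals make this unlikely. There are 88 samples and roughly 35,000 mutations, so the richest sample supplies only about 4% of them. With tissue totals within fourfold, even the extreme case of one tissue having four times the count of each of the other seven gives it 4/11, or about 36%, of the total. Its share will probably be well below that. The fit will therefore draw substantially on several tissues, as an overall estimate should, and pooling supplies the counts that individual samples lack across roughly 160 bins.

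A positive slope means that mutation frequency per available base rises along that arc, and a negative slope means that it falls. An interval spanning zero means that no linear trend was detected, which is less informative for rare transversions and for young mice with fewer mutations. Compare ages with an age-by-position interaction. A steeper absolute slope in old mice would indicate that mutations accumulate faster with age at one end of the arc.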